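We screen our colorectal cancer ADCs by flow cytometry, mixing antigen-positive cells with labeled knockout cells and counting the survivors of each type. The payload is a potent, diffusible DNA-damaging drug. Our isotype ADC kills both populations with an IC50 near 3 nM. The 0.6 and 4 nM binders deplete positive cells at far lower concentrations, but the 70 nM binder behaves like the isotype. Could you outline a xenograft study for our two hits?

Put the 70 nM binder into the study too, provided it internalizes, is a sound conjugate, and still binds specifically when titrated well above Kd. Apply those same criteria to both hits.

Mixing the populations does not remove background killing. At 3 nM, occupancy by C/(C + Kd) is only 3/73, or about 4% before avidity, so both populations die before targeting can show. Your counts describe payload sensitivity and background. In tumors, this binder could win by spreading farther from vessels and circulating longer.

Compare all three with the isotype ADC at equal molar doses and drug loading. Keep cutting the dose roughly threefold until they differ, since high doses mask the ranking, and monitor regrowth for six to seven weeks. Examine human IgG distribution in tumors at 24–72 hours, and follow serum antibody for at least three weeks to catch late clearance.

Take forward the tolerable conjugate with the most durable low-dose effect. Evidence that weaker binders win is still sparse, and this comparison will check it for your target.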